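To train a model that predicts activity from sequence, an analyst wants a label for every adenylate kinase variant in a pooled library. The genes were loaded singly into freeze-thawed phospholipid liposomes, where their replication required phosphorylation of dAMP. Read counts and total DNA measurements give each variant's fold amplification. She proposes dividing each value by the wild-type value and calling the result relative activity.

Write amplification approximately as 1 + s + b, where s comes from retained product and b from nucleotides escaping other liposomes, which charge does not preclude. Her label becomes (1 + s + b)/(1 + s_wildtype + b). As b grows, even dead variants approach one.

Estimate b as the extra amplification of inactive liposomes when mixed 1:1, after thawing, with separately prepared active ones, keeping DNase outside. If it is substantial, reselect with about 30 mol% cholesterol before training. That level is provisional and only reduces leakage, so measure b again.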